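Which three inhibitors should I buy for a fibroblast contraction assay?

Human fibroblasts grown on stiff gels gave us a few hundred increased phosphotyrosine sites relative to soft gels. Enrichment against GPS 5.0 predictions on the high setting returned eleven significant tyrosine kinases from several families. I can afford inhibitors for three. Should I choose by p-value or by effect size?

Before ordering, check whether those eleven hits rest on the same sites. GPS 5.0 tyrosine predictions overlap more at strict settings, even across families, possibly because top scores favour well-studied sites. Either ranking could therefore select bystanders.

Rebuild the sets over known phosphotyrosines at 15%, 9% and 4% false-positive rates. For each pair, divide intersection size by union size, and flag kinases reaching about 0.5. Repeat enrichment at the setting with the fewest flagged kinases and adequate coverage, probably 15%. Treat any still overlapping as one candidate group, then choose inhibitors.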